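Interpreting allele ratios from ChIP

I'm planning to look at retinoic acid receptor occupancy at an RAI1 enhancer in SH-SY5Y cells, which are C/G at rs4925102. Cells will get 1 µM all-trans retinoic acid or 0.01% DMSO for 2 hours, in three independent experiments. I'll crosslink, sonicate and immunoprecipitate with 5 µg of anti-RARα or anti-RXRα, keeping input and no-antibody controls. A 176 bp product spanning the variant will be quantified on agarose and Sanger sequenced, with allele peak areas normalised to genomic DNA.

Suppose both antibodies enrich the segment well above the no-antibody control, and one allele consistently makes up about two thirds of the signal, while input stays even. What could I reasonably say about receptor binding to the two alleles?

Allelic ChIP works best in heterozygous diploid cells, where two equally abundant alleles share a nucleus and amplify similarly. SH-SY5Y is a tumour line with copy number changes, so equal dosage cannot simply be assumed, and Sanger peak areas also depend on the base and its context. Either bias would need to approach twofold to explain this result. However, both would also affect genomic DNA and input, and the normalised input stays even. Random sampling of scarce immunoprecipitated DNA could skew one PCR, but would not keep favouring the same allele across three experiments and two antibodies.

The method also relies on recovered fragments representing binding near the variant. Sonicated fragments usually span a few hundred bases, so a receptor at a neighbouring site could bring down the 176 bp segment. Yet a site that is identical on both chromosomes would ordinarily recover both alleles equally, diluting an imbalance. To create a 2:1 ratio, it would need its own allelic difference, such as a linked heterozygous variant that substantially alters binding or accessibility. Nothing given indicates one. Even if one existed, the preferential occupancy of that chromosome copy would be real, and only its attribution to this particular base would change.

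It is therefore reasonable to say that RARα and RXRα preferentially occupy the enhancer copy carrying the overrepresented allele in these cells, with roughly twice the recovery of the other copy under the conditions showing the skew. Agreement between the antibodies fits binding as a heterodimer. The ratio is an approximate measure of relative occupancy and should not be quoted as an affinity difference. Showing that rs4925102 itself causes the preference would take a single-base comparison, such as a binding assay or editing, and any claim of ligand dependence would rest on the comparison of retinoic acid with DMSO.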